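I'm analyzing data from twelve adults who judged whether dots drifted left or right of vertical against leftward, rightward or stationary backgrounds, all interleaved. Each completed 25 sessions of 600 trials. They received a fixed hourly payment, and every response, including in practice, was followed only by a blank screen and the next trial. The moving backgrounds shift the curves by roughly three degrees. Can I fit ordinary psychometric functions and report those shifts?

A hasty verdict that three degrees must be an underestimate, worn down by long training, would be mistaken here. That concern arises when rewards or correctness feedback teach subjects to offset their illusion, as can happen even when ambiguous trials are rewarded randomly. It calls for a reward boundary that tracks the estimated perceptual shift. Your volunteers were paid by the hour and never told whether they were right, so compensation earned them nothing.

Go ahead with the ordinary analysis. For each person and background, fit Pr(right) = λ + (1 − 2λ)Φ((x − μ)/σ), where x is direction, Φ the cumulative normal, λ the lapse rate, μ the curve's midpoint, and σ its spread.

Subtract the stationary background's μ from each moving background's μ, which removes any response preference common to them. Keep the leftward and rightward effects separate, since their sizes may differ. Inspect the fits, bootstrap over sessions for individual intervals, and report the group means with confidence intervals across participants.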